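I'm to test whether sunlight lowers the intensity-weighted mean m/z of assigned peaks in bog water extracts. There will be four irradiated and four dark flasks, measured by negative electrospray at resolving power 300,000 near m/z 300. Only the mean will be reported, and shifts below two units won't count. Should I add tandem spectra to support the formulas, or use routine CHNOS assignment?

I'll be treating each peak as one thing, although unlike things can land in one place. An albumin-sized plasma peak carrying an oligonucleotide drug can persist without albumin, possibly because similarly sized proteins bind it. Likewise, my CHOS peaks may include unresolved P, Cl or F ions, which would inflate a sulfur total.

But that misleads only when the conclusion uses identity. Mine uses position and intensity. An ion hidden at m/z 300 lies within about 0.001 of its neighbour, so it enters the mean at practically its correct mass. Renaming it couldn't produce a two-unit shift. I'll use routine assignment and compare the flask means.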